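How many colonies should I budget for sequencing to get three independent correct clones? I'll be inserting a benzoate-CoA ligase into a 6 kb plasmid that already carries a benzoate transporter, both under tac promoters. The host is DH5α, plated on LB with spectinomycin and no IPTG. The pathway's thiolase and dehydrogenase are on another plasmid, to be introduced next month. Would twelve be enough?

Any such estimate assumes that correct clones survive as well as incorrect ones, and yours relies on missing inducer to ensure that. An uninduced promoter still makes a little enzyme, and each molecule works many times over. Yeast geneticists meet this when a potent enzyme inhibits growth on the very sugar that represses its gene, probably because repression is incomplete.

Your insertion completes a route into benzoyl-CoA with no route out. LB can feed it traces of benzoate derivatives, and the likely result is a shortage of free CoA. The colonies you pick would be enriched for missing inserts and inactive genes, so twelve might yield nothing, and so might many more.

There is no dependable success rate from which to calculate a number. Change the construct before setting the budget, because this combination can be unclonable even without IPTG. Insert the thiolase and dehydrogenase before or together with the ligase. Provided that the host supplies their cosubstrates, they should make thioesters that hydrolyze more readily, and even slow turnover may be sufficient, so expect the bigger plasmid to come more easily. The duplicates on your second plasmid can stay. Sequence a small first batch, and count a clone toward your three only after confirming uptake and thioester formation.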